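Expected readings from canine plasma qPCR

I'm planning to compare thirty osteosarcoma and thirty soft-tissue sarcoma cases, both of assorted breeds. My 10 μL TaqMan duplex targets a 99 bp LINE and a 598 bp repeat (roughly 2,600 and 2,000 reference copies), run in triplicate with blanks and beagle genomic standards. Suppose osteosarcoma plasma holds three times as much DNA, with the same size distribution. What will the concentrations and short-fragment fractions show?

Suppose we got the wrong group ratio despite clean blanks and good standard curves. The step those controls cannot see is the conversion from repeat copies to DNA mass, which assumes each patient has about as many copies per genome as the beagle.

How far off would that need to be? A dog with 20% more copies of the short target would read 20% high. To erase a threefold difference, though, the osteosarcoma group would need to average a third as many copies as the other group. With thousands of copies, individual insertion polymorphisms and tumour gains or losses should largely average out. The long repeat could vary more if it is tandemly arranged, which would add scatter to the size ratio. Osteosarcoma does favour large breeds, but across thirty assorted dogs per group, a systematic shift of the required size is implausible.

Could fragmentation mislead us instead? The standard is intact, whereas many plasma fragments break within even a 99 bp target, so we underestimate absolute mass. The 598 bp assay misses mononucleosomal DNA altogether, as intended. With identical size distributions, each assay misses the same proportion in both groups, and that cancels in our comparison.

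We should therefore see about threefold higher concentrations in osteosarcoma with both targets, each crossing threshold roughly 1.6 cycles earlier. The short-fragment fraction, calculated as the 99 bp concentration minus the 598 bp concentration, all divided by the 99 bp concentration, should be about the same in both groups.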